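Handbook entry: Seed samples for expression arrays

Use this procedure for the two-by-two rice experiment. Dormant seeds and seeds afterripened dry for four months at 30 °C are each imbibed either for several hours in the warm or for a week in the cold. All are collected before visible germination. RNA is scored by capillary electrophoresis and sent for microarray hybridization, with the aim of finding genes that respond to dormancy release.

Most people would first test some dormant seed and set one RIN cutoff from that result. This can disqualify both afterripened groups, however well they germinate.

1. Forecast afterripened samples about two units lower under both incubations, because imbibition does not reliably reverse the decline. Pilot all four groups, since evidence across genotypes is thin.
2. Confirm beforehand that the facility accepts RINs near 6, and use one suitable labeling protocol throughout. Different protocols would add another confounder.
3. Extract the groups together. A steady deficit confined to fully germinable afterripened seed indicates a treatment effect that repetition is unlikely to cure. Investigate poor controls, erratic replicates or values well under 6.
4. Do not automatically correct expression for RIN. It changes with dormancy status, so correction can remove real biology.
5. Compare detected gene numbers, the strongest transcripts and clustering. If the first two are stable and only one low-RIN group stands apart, degradation probably does not drive the separation, although individual transcripts may be biased.
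6. Interpret increased respiratory and fermentation transcripts cautiously, because they may reflect recovery from storage.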